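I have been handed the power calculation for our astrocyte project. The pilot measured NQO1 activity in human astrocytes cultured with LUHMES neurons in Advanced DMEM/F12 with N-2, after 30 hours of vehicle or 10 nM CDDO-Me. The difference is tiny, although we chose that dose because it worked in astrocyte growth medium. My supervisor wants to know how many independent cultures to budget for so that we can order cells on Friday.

I could put this difference into a sample-size formula, but I might be powering for an effect of zero. Advanced DMEM/F12 can push astrocytic Nrf2 so high that CDDO-Me adds nothing, and matched vehicle wells would hide that.

First I need astrocytes alone, at co-culture density and matched exposure time, in growth medium, our neuronal medium and Neurobasal with B-27. Each gets vehicle or CDDO-Me for 30 hours. Keeping readings within the linear range, I will calculate B as test-medium vehicle over growth-medium vehicle, and F as treated over vehicle within each medium.

High B with F near 1 would suggest saturation. Nrf2 siRNA should then remove the rise, while non-targeting siRNA should not. I would replace the base first, since the rise needs neither cAMP nor GDNF.

Neurobasal has only limited support, from astrocytes alone. If it gives B near 1 and preserves F, I will check differentiation and induction in a fresh co-culture pilot. That effect and its variance will set the budget. Friday's order should cover these checks.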